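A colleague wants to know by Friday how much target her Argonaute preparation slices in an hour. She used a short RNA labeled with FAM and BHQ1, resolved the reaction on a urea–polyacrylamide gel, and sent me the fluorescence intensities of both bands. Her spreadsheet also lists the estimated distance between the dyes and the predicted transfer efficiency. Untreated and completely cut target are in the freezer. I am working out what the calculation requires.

I should leave that predicted efficiency out, since it could make good slicing look poor, as could a ratio measured in solution. Denaturing PAGE can largely disable BHQ1, probably chemically, so uncut target may exceed half the product's brightness per mole. That is not established for every probe, so I will run equal moles of her two freezer stocks side by side. Their background-subtracted intensity ratio, cut over uncut, gives me f. From her product band P and intact band S, I will report P/(P + f × S).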